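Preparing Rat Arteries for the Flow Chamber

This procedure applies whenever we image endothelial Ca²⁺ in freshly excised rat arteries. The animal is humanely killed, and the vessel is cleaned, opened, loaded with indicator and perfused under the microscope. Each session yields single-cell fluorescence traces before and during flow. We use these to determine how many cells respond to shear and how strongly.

1. Use rising CO₂ at the approved fill rate, followed by approved confirmation such as femoral exsanguination. Pentobarbital is tempting because it spares the neck, but Pentoject can leave almost no flow response, even in washed tissue.
2. Qualify any barbiturate by comparing its flow responses with those after CO₂ in a few rats, and requalify when the product changes. Euthatal preserves responses, so brands are not interchangeable. Evidence covers only young adult male rat carotids.
3. Write down every drug, with brand, manufacturer, batch and excipients, because name and dose do not predict suppression.
4. Include 5 mM glucose and 2 mM pyruvate in fresh saline, since peaks are about a quarter smaller without pyruvate.
5. Run flow alone at 2–2.5 dyn/cm². Nearly every cell should respond, which makes suppression easy to spot.
6. Apply 100 nM acetylcholine separately and report both response percentages, because drug-silenced tissue still passes this test. If neither stimulus works, check for injury or poor loading. If only acetylcholine works, investigate perfusion and the euthanasia drug.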